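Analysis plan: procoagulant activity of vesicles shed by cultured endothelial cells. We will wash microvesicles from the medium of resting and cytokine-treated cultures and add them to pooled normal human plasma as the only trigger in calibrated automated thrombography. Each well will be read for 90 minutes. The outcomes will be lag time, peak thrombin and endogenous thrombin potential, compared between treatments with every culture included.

The pool will be prepared without corn trypsin inhibitor (CTI) and preincubated with inhibitory antibody against tissue factor pathway inhibitor (TFPI). Plasma TFPI damps weak vesicle triggers, so omitting CTI alone leaves unfinished curves with no thrombin potential and poorly repeatable long lag times. No phospholipid will be added, since it shrinks group differences.

This approach works for human plasma vesicles but is not established for culture-derived ones. We will therefore first run our weakest preparation beside a vesicle-free blank, both in treated plasma, and proceed if the sample curve finishes and the blank stays flat.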